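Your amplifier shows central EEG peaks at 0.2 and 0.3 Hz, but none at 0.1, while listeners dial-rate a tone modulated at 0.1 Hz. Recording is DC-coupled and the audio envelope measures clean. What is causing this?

They are most likely harmonics from the rating task, and sound this slow may produce no reliable fundamental. I'd check three explanations, in this order.

1. Dial movement may dominate. Turning up and down gives two bursts per cycle, producing 0.2 Hz, while unequal bursts add 0.3 Hz. Compare the EEG with absolute dial speed.

2. Rising loudness can evoke transients whose repetition mimics an oscillation. Look for deflections lasting 0.5 to 2 seconds in the cycle average, and remove them identically in all conditions before scoring.

3. Slow drift may be burying a fundamental, since noise rises steeply towards 0.1 Hz. Inspect the uncorrected spectrum after averaging whole-cycle epochs, and keep any offline high-pass at 0.01 Hz or below.

A passive listening block is the quickest test. If the peaks vanish, collect ratings separately. If they persist, measure them from that block. Until then, don't sum harmonics. Report no reliable 0.1 Hz response, and list the peaks separately as possibly task-related.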